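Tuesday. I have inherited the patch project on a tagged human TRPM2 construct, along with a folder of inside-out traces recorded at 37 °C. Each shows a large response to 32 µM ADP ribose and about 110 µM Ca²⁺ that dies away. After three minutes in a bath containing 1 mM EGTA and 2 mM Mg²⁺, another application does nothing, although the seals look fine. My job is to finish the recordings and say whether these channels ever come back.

That EGTA bath still holds roughly 1 nM free Ca²⁺. If Ca²⁺ drives inactivation, the inactivated state must bind it more tightly, so micromolar activation is the wrong yardstick. The channels may never have let go, and I cannot call this irreversible yet.

I need low picomolar Ca²⁺, so I will make 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, taken to pH 7.1 with NaOH. The Mg²⁺ has to go because it would compete for CDTA. ADP ribose stays out too, as it stabilizes the Ca²⁺-bound inactivated state. Every bath gets 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

I will try waits from ten seconds to several minutes, with only a few 1–2 s probes, since each costs me recovered channels. Then I will fit normalized peaks against summed wash time for a time constant and plateau.

I expect partial recovery at best, and the evidence is only qualitative. My check will be EGTA followed by equally long CDTA on one patch. Recovery only in CDTA would support trapping, though metal stripping remains possible.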